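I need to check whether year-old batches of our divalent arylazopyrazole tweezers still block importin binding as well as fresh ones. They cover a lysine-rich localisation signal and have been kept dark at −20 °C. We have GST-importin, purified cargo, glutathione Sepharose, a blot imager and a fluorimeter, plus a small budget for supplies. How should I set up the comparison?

Your supplies invite an assay in which binding is judged by what remains on a solid. Supports carry many indiscriminate sites, whose combined grip can compete with true recognition. Beads bearing DNA designed to capture lead, for example, retain metals in dilute buffer even with the wrong sequence.

Here the unintended catch would be the tweezer. With compound drawn out of solution, or tying cargo to the resin, sound and spoiled batches could look equally useless.

This class of tweezer can adsorb to glutathione Sepharose, so use the fluorimeter, with polarisers, to measure anisotropy. Order a dye-labelled signal peptide and find its KD for importin at about 50 nM peptide. Next, preincubate fresh peptide with each batch at 20 µM, after identical 520 nm irradiation. Titrate importin last, as tweezers may not dislodge it once bound, and keep the other concentrations fixed. A batch that has lost activity should give a reproducibly smaller KD shift than its fresh counterpart.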